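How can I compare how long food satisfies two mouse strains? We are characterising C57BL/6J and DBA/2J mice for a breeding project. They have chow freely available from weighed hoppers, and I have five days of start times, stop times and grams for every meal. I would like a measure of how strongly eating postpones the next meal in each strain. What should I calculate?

Best answer: Regress each intermeal interval on estimated gut fullness. Dividing interval by meal size ignores leftovers from earlier meals and mixes baseline waiting with food-dependent delay.

Starting from zero after a long pause, update each mouse's fullness at every meal's end: new = max(0, √previous − k × gap/2)² + grams, where gap is the preceding pause. Choose one emptying constant k that best predicts held-out intervals in your reference strain. Fit `interval ~ fullness * strain + (1 | mouse)`, separating light from dark, and compare slopes. Support in mice is exploratory, so check your fit against a moving average.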